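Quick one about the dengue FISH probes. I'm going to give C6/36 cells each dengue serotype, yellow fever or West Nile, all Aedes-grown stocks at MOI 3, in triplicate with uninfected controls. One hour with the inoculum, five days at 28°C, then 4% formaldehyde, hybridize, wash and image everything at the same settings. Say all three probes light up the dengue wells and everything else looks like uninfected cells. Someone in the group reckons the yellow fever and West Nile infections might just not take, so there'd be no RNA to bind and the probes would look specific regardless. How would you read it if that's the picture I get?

Your colleague's scenario would produce that picture, so it comes down to how likely the infections are to fail. C6/36 cells support both yellow fever and West Nile well, have defective antiviral RNA interference, and are receiving stocks already grown in Aedes cells. MOI 3 nominally reaches about 95% of cells, and even a tenfold titre error leaves five days at a suitable temperature for spread. You would need essentially dead stocks or a major handling mistake, which nothing here suggests.

The processing offers little room for a selective false negative either. Formaldehyde can reduce RNA accessibility and add autofluorescence, while hybridization and washing can remove target or probe, but these viruses replicate in similar ER-derived compartments and get identical treatment. Bright dengue wells show that probe gets in and RNA survives. Five days of infection followed by washes could dislodge damaged cells, but C6/36 generally tolerate flaviviruses, and a loss large enough to hide infection would leave visibly depleted wells. Dengue-induced syncytia might add some background, though hardly strong cytoplasmic signal across all serotypes with the other infections at baseline.

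I would read that picture as showing that all three probes detect the four dengue serotypes without detectable cross-reaction with these yellow fever and West Nile strains under your conditions. Pan-flavivirus antibody staining or RT-qPCR on parallel wells would document infection for a sceptical reader, but I would expect it to confirm your reading.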